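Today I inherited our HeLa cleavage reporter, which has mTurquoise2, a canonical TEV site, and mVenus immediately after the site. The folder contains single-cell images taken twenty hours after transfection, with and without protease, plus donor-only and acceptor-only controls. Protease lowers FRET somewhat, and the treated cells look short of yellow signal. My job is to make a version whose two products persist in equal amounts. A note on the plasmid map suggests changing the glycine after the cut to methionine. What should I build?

I should keep the glycine and insert a charged spacer of about ten residues, such as a FLAG epitope, between the site and mVenus. The folded acceptor probably obstructs the protease, so much of the reporter may still be intact at twenty hours. A spacer can give almost complete cleavage and preserve the released acceptor too.

First, I will measure FRET efficiency E in individual cells, using the controls to correct for bleed-through and direct acceptor excitation. Then I will calculate R = E(with protease)/E(without protease). The cleaved fraction is about 1 − R, and I will count a large residual as uncut substrate unless I can show otherwise.

Second, I will titrate the protease plasmid. If R keeps falling and varies widely between cells, the reaction has not plateaued, and any rate penalty will show in the endpoint. With first-order cleavage, a variant with relative rate f leaves R^f. Allowing very roughly a tenfold slowdown for methionine, a half-cut reporter would become more than nine tenths uncut. Its tolerance in vitro is therefore little comfort.

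Third, I will build the spacer version and compare it with the original at the same subsaturating dose. Flooding both with protease could hide a difference.

Fourth, I will track the calibrated donor-to-acceptor ratio. A rise above one would suggest that free mVenus is being degraded, which I can test with a proteasome inhibitor. Methionine would be a poor cure if it prevented the fragment from being released at all.

I will accept the design when a modest dose gives R near zero, little scatter, and a ratio near one.

The basis for this is narrow. Charge and distance have not been separated, methionine with a spacer is untested, and the proteasome explanation is preliminary. Any further variant will get its own titration.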